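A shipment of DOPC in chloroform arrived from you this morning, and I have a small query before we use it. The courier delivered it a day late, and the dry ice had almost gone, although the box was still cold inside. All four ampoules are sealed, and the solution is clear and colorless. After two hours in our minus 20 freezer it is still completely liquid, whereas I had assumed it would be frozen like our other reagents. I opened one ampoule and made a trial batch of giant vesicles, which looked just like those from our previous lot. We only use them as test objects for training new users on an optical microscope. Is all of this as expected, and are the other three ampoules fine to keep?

Yes, this is all as expected, and the other three ampoules are fine to keep. Chloroform freezes at about minus 64 °C, so the solution should stay liquid in your freezer. An extra day in a cold box will not harm sealed DOPC, and your normal trial batch is all the confirmation you need for microscope training.

To get the most from the lot:

1. Store the sealed ampoules at minus 20 °C, protected from light, and follow the date on the label or certificate.
2. Transfer what remains in the opened ampoule to a glass vial with a PTFE-lined cap. Flush it with argon or nitrogen if available, return it to the freezer and aim to use it within a few months.
3. Let each container reach room temperature before opening, so that water does not condense inside.
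4. Dispense in a fume hood with a glass syringe or pipette, since chloroform extracts material from many plastics.

It also helps to mark the liquid level on the vial after each use. Chloroform can evaporate past a loose cap and concentrate the lipid, and the mark makes this easy to spot.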